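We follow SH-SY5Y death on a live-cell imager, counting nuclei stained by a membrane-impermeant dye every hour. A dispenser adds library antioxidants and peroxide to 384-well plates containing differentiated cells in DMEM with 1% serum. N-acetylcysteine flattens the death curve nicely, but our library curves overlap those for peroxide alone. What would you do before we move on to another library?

Rerun the library on cells switched one day beforehand to serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27. Protection absent in low-serum DMEM can emerge there, even with simultaneous dosing, and hourly imaging cannot record rescue that never happens. Your N-acetylcysteine curve should look good in either medium, so it cannot validate those negatives.

Retitrate peroxide to match injury, retain DMEM comparison plates, and test the compound-by-medium interaction. Support for this effect is still slim, so verify it on your imager using 5 µM carnosic acid as a medium-sensitive reference.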